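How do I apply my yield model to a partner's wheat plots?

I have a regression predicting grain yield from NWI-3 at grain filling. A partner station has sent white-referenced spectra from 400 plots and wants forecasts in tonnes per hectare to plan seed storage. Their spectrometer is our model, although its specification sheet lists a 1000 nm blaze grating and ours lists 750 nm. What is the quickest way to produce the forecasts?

Most people would feed their values straight into the regression. However, different gratings can offset NWI-3 even after white referencing, shifting every forecast by that offset times your slope. Evidence on its size is sparse, so measure it.

Take your unit over and read wet through dry plots simultaneously with theirs, using identical viewing geometry, panel and smoothing. Plot yours minus theirs against each pair's average. If it is flat, add the mean difference to their data. Otherwise, use Deming regression. Validate on separate plots, then predict yield, including calibration error in your intervals.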